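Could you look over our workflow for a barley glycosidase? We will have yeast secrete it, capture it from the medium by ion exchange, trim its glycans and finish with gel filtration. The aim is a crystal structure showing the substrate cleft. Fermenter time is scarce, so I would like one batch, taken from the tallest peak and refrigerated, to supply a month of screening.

Keep the smaller enzyme peaks as well, and screen early. Accounts of one bacterial protein say that only its initially scarce dimer crystallizes, and that time at 4 °C yields more dimer but poorer crystallization. Your glycosidase needs its own test of both points. If you later want to age it for dimer, separate a small aged portion and first require crystals as good as fresh dimer gives under matching conditions. For this batch, concentrate each peak separately, set trays that day, and flash-freeze the remainder, checking that a thawed aliquot crystallizes before relying on it.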